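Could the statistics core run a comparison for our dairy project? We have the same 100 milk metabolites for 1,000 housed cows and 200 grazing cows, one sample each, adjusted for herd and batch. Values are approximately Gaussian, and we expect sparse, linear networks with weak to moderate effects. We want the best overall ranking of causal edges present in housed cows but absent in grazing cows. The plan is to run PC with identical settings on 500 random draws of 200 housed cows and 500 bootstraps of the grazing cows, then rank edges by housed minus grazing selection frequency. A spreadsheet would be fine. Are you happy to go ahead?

Both sets of runs would contain 200 rows, but do those rows carry equivalent information? A draw without replacement from the housed group contains 200 distinct cows. A grazing bootstrap contains about 126, with repeats that PC treats as independent. Chance associations in the original grazing sample also recur across its bootstraps. Identical settings and row counts therefore do not make the selection frequencies equivalent.

Are the two directions of comparison interchangeable? You want edges present in housed cows, which is precisely where you have the most evidence to establish presence. For a partial correlation of 0.1, a single test at the 5 percent level has roughly 30 percent power with 200 cows and nearly 90 percent with 1,000. PC requires an edge to survive several tests, so downsampling would push many real, weak housed edges toward the noise. Repeating the draws 500 times makes their frequencies precise, but each graph still suffers from missed edges and the resulting orientation errors.

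What would using all the housed cows cost? A weak edge shared by both groups could be found in housed cows and missed in grazing cows, creating a false difference. That is a real risk, and matching sample sizes reduces it. However, matching adds no information about absence in grazing cows, and it suppresses true housed-only edges along with shared ones. With weak to moderate effects and overall ranking as the goal, I expect the extra power to be worth more, although that advantage could shrink or reverse if the networks are nearly identical.

Herd and batch differences have already been adjusted for, one sample per cow avoids repeated measures, and sparse, linear, approximately Gaussian data suit PC. Causal interpretation still assumes no important unmeasured common causes.

We would go ahead with one change: bootstrap each group at its own full size, using 500 resamples of 1,000 housed cows and 500 of 200 grazing cows. The spreadsheet will rank candidates by housed minus grazing frequency and show both frequencies, since rare selection in grazing cows does not establish absence.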